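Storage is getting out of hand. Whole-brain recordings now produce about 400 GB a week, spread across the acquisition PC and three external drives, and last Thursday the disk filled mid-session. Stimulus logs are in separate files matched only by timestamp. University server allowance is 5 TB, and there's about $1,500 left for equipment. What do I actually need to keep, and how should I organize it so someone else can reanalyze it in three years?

Keep losslessly compressed raw movies for every usable recording, plus stimulus logs, metadata, cell identities, traces and versioned code. Delete regenerable intermediates and documented technical failures.

You produce about 20 TB a year, perhaps half that after cropping and compression, so ask about university archival storage now. Spend the $1,500 on roughly four 20 TB drives, giving two 40 TB copies in separate buildings. Use the server for everything except movies.

Give each recording one folder named by date, strain and animal, containing OME-TIFF or HDF5 images, its stimulus log and a README, and list it in a master spreadsheet. Convert stimulus times to frame numbers now, while clock offsets are checkable.

Transfer nightly, verify checksums before deleting, and require 500 GB free before imaging. Finally, have a colleague reanalyze one folder unaided.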